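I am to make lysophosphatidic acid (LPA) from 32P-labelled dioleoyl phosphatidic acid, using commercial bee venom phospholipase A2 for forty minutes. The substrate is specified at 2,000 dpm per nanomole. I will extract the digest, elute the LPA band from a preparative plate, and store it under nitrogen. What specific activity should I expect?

I would be carrying a number across a reactive step, and such steps can make unplanned products. In a mass spectrometer, for instance, the heated spray can knock sugars off peptides, so the larger forms read low. My enzyme can turn some LPA into unlabelled monoglyceride, probably through contaminating phosphatase, so a single radioactive spot cannot establish yield or extract purity.

To mislead me, though, that reaction must affect the quantity I want. Mine is radioactivity per mole of isolated LPA. Any molecule losing its phosphate stops being LPA, while each survivor keeps the phosphorus it started with.

I therefore expect 2,000 dpm per nanomole, less decay. I'll proceed as written and use that figure to convert recovered counts into nanomoles.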